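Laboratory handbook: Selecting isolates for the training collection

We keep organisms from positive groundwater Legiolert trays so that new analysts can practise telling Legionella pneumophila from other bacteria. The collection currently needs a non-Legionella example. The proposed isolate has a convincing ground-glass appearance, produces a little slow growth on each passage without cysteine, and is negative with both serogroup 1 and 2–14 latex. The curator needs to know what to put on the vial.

Such isolates reach us by two routes. Other bacteria sometimes trigger the tray's reaction, but some environmental L. pneumophila also grow feebly without cysteine and go unrecognised by latex. The bench tests cannot separate these possibilities.

1. Label the vial "presumptive L. pneumophila, identification pending," and handle it accordingly. A wrong label would teach every trainee to discard true positives.

2. Stop passaging it on cysteine-free agar, because continued growth excludes carryover without establishing the species.

3. Submit a colony for duplicate MALDI-MS, which can also name other organisms. Accept an identification only if at least one score is above 2.00.

4. Follow "no identification" with mip qPCR, since an unmatched spectrum excludes nothing.

5. If either method finds L. pneumophila, catalogue it as an atypical strain and review the original sample report, which may need correcting.

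6. Fill the non-Legionella slot only with a positively identified organism, such as Stenotrophomonas maltophilia, so that the answer key is reliable.

7. Log each outcome, because little is known about how common these strains are locally.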